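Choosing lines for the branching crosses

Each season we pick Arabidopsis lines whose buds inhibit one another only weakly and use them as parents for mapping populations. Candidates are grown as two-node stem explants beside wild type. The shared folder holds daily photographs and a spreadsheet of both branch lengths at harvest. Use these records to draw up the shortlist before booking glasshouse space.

1. Measure both buds in every daily photograph. Harvest lengths alone can select the wrong parent, because a dominant branch may stop and let its suppressed neighbor catch up.
2. Keep explants with at least one bud exceeding about 2.5 mm/day, after checking that this cutoff separates slow from rapid growth. Two dormant buds would otherwise look evenly matched. Record the percentage active.
3. Plot top against bottom length for each explant, joining successive days. This step decides the shortlist. A diagonal path means simultaneous growth, a path along an axis means dominance, and an axis followed by a sharp turn toward the diagonal means sequential growth.
4. For turning paths, check on length-versus-time curves whether the second bud started only as the first slowed. That timing fits strong inhibition followed by release.
5. Calculate the relative growth index, RGI = longer length / combined length. Values near 0.5 can come from either diagonal or turning paths, so list pattern frequencies beside each mean.
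6. Shortlist lines with more diagonal paths than wild type. Crossing a mainly sequential line risks mapping branch arrest when you wanted weak competition.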